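An extra 34 mass units can betray chlorine in an amine that should contain none. This can happen when a nitro-bearing relative of morphine is hydrogenated over palladium in hydrochloric acid. The mechanism is unexplained, and someone watching only for the intended amine would miss the byproduct.

Atoms can also go missing. Hot thiolate, intended to uncap two sulfurs on neighbouring linked rings, can remove one altogether and join the rings through the other, perhaps driven by aromatic stability. In each case, the reaction's usual description is an incomplete guide to what the flask contains.

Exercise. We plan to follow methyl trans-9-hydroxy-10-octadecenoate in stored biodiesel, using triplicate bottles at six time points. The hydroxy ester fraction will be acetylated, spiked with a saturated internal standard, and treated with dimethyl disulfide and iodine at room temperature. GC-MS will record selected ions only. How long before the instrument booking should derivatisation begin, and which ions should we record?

Solution. Both choices depend on predicting what a reagent does to a molecule with several susceptible groups. If an unplanned transformation takes over, the expected product reads low and its relatives accumulate unseen. Here the allylic acetate both loses a piece, like the sulfur compound, and acquires one from the mixture, like the amine. Monitoring only the simple adduct at 448 could make oxidised fuel seem fresh, and unrecorded ions cannot be recovered later.

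The rates and products must be learned for this system. Allylic acetates barely react in a day. After four days, they give roughly 60% mono(methylthio) alkenes, as two positional isomers, and only about 25% tris(methylthio) compounds. An overnight schedule suits the free alcohol better: it gives mainly the normal bis(methylthio) adduct within a day, unless acid hydrolysis follows and leaves thioethers instead.

For the acetates, start every batch four days ahead, holding temperature and iodine loading constant. Record m/z 342, 243 and 185 for the thioethers, and 436, 217 and 159 for the tris compounds, plus a characteristic ion of the internal standard. Confirm these by a full scan of an identically treated standard, and calibrate on the summed thioethers. Because the 11-hydroxy-9-ene would give the same pair, report the total as allylic hydroxy esters spanning carbons 9–11.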